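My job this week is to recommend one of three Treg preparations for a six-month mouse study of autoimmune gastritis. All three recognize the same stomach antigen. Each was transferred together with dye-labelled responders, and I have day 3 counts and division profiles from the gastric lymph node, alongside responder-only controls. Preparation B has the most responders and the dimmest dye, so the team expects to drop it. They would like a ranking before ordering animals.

I cannot rank these yet, because the node shows me only the cells that stayed. Antigen-specific Tregs seem to delay the departure of divided responders, and their brake on division may show later. B could be ineffective, or it could be our best preparation. The evidence for retention is narrow, so I need to see where the cells went.

I will request a responder-only pilot to set the window, then consecutive harvests, provisionally days 3 through 5, with four mice per condition each day. I need absolute responder numbers, with Tregs gated out, and dye profiles from gastric node, spleen, stomach and an unrelated node. Annexin V, viability and CXCR3 stains will help me assess death and homing. Recalculating indices from the existing files would still miss the emigrants.

I will favour the preparation that keeps spleen and stomach counts lowest while reducing dye dilution over the series, without added death. An early surplus in the node will not disqualify it. For now B stays in, and the long study waits.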